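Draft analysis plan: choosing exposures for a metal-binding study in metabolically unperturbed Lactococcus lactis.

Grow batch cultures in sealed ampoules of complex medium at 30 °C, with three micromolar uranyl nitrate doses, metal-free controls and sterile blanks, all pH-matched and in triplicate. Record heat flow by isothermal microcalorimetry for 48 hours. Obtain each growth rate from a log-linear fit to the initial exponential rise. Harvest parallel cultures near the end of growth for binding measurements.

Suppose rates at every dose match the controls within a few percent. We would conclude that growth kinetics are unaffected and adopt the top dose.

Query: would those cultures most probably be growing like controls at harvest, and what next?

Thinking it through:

I need to know how much of the culture's history the fit covers. With a doubling time somewhere near an hour, the initial exponential rise spans only a few hours. If it ends three or four doublings before growth stops, it describes the production of about a tenth of the harvested biomass. The rest forms under conditions the fitted rate never sampled.

Chemical heat and initial acidity seem minor, given sterile blanks and matched pH. Nitrate is negligible at micromolar levels, and oxygen depletion matters little to a fermenter whose controls are sealed too.

Could growth simply dilute the metal away? Uranium per cell does fall as biomass rises, which argues for recovery. But in complex medium much of the uranyl starts out held by phosphate, carbonate and organic ligands, so the early cells may see very little of it. By harvest they will have made tens of millimolar lactic acid, hundreds to thousands of times the metal concentration, and typically lowered the pH by a unit or more. That can substantially change uranyl speciation and availability. Meanwhile, the cells have had hours to accumulate metal and must spend more energy resisting acid. A burden that was invisible during early growth could then slow them or end growth sooner, and matching the starting pH does nothing to prevent this.

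So I would not assume they are growing like controls at harvest. I lean toward some late divergence at the top dose, with only moderate confidence, though I am sure the initial rates cannot exclude it.

The next step needs no new calorimetry. Plot heat flow against cumulative heat for each existing trace, which compares activity at equivalent stages of growth, and examine the peak, decline and total heat. Adopt the highest dose that stays within control scatter through the intended harvest point, and limit the claim of unaffected kinetics to that interval.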